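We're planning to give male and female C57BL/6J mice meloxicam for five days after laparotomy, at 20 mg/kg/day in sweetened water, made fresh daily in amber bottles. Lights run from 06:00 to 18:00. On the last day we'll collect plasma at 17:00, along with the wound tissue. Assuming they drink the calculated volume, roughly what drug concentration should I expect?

Best answer: You are trying to predict a level at one moment from an amount consumed over 24 hours. That works when input is even or elimination is slow. When input comes in bouts and elimination is fast, the level mostly reflects how recently the last bout occurred.

At 17:00 your mice will be eleven hours past their main drinking period, which is nearly five of meloxicam's 2.3-hour half-lives. Occasional sips will add scatter, but expect most samples to be under 390 ng/mL, the bottom of the estimated therapeutic range. Dawn samples would read in the thousands. You might blame the solution and strengthen it, which would risk more harm.

Correct intake simply doesn't keep this drug at a steady level. Whether the troughs mean pain is unproven, as the range comes from dogs and cats, but five days at your dose can inflame the gut and cause marked weight loss or even peritonitis, with females most at risk. Have your veterinarian replace the regimen. Carprofen is better supported for use in water, though you'll need to confirm its efficacy after laparotomy and provide perioperative analgesia separately.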